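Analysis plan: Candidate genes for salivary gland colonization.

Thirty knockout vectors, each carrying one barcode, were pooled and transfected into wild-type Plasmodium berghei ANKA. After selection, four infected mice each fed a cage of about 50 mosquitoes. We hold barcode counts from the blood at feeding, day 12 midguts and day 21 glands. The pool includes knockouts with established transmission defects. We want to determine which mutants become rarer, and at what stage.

We will compare target frequencies directly across stages. A separate donor check is needed when all mutants share a sterility mutation, such as Δmap2, that may itself impair development after fertilization. These knockouts were made in wild-type parasites. There is no shared mutation or background barcode, so a 50% background benchmark does not apply.

For each sample, we will divide each barcode's reads by total barcode reads. Within each cage, we will calculate log2(midgut frequency / blood frequency) and log2(gland frequency / blood frequency), then report means and variation across cages. Mutants below about 1% in the feed will be marked unreliable. We will check for depletion of the known defective controls before calling hits, and confirm candidates using clonal lines.

Loss confined to glands will be read as a possible defect in sporozoite formation, release or invasion, since midgut counts measure only DNA. Stable barcodes will not establish dispensability, because different mutants can mate and supply each other's missing alleles.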